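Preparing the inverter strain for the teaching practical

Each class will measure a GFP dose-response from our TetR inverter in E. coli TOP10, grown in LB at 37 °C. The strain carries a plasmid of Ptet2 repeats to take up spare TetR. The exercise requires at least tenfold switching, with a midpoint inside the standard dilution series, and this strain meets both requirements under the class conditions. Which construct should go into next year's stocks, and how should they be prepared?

1. Keep the existing promoter array. It already delivers the required curve in the strain and conditions the class will use. Bare operators are the usual choice for a new or underpowered TetR decoy, because they act more strongly at equal operator count. Here extra strength is unnecessary, and a swap would change the response and could cost sensitivity.

2. Streak from the master stock and grow a colony with selection for every plasmid. Keep passages few, because repeat arrays are occasionally lost.

3. Digest plasmid from the culture you intend to freeze. The insert size confirms that the stock retains the number of sites the response depends on.

4. Run the usual dilution series in LB at 37 °C as a batch check. Include the circuit with the empty backbone as the zero-decoy reference, since the vector can itself affect output and growth.

5. Freeze glycerol aliquots labelled with both array design and length, because a site count alone does not specify the decoy. Issue this strain to the classes unchanged.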